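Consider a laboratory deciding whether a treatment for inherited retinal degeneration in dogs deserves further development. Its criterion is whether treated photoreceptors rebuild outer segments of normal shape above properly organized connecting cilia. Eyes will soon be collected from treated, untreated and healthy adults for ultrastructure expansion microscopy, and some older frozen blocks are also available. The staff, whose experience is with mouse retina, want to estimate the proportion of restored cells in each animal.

A count of restored cells is meaningful only if preparation preserves their shape. The 15-minute fixation used for mice severely damages canine outer segments, so a rescued cell could be scored as diseased. Its cilium would still appear normal and give no warning. Fixing for about a day reduces this damage without detectably limiting expansion or relocating ciliary proteins.

Process every group alike.

1. Dissect away the cornea, lens and vitreous. **Immerse the eyecup in 4% paraformaldehyde for 3 hours, then in 2% for 24 hours.** This step matters most.
2. Take 5 mm punches from the fixed cup and free the neural retina from the pigment epithelium.
3. Anchor in 2% acrylamide and 1.4% formaldehyde at 37°C overnight.
4. Allow 90 minutes in monomer solution lacking initiators. With initiators added, gel on ice for 45 minutes and at 37°C for 60 minutes.
5. Heat in SDS buffer at 95°C for the full 90 minutes, then expand and stain.
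6. Assess preservation in healthy controls, comparing rhodopsin and cone arrestin labeling with an unexpanded section for signs of breakage or swelling.
7. Assess enlargement independently. Final gel diameter divided by initial diameter should approach 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be about 3.8, assuming this mouse reference holds for dogs.
8. Verify in controls that centrin is internal to the axoneme and CEP290 external. Then calculate restored cells divided by scored cells for each animal.

Similarly fixed frozen blocks can serve as 20 µm cryosections even after a decade. Expect mild outer segment damage, however, and base this decision on unfrozen punches.

The schedule rests on limited, visual evidence, and its minimum duration is unknown. Test weak antibodies under both fixation times on matched tissue, since brightness may differ. Fine rod actin filaments may be undetectable after expansion and should not enter the score.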